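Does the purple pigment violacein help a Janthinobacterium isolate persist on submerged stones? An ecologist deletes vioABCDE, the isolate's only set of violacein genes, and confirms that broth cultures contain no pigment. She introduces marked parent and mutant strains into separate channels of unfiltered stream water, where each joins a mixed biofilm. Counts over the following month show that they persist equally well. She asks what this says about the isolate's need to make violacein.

Start from how pigment arises. Production requires active finishing enzymes and an intermediate, whose supply is the sum of internal synthesis and uptake. Deleting only the first gene removes internal synthesis. Uptake may be zero in broth yet positive among neighbors, so production could resume in a biofilm.

This deletion, however, removes the finishing enzymes too. Production is therefore zero whatever the stream supplies, and the usual inference follows. Estimate the difference in persistence, using channels as replicates. If its confidence interval excludes a meaningful loss, report that making violacein is dispensable here.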